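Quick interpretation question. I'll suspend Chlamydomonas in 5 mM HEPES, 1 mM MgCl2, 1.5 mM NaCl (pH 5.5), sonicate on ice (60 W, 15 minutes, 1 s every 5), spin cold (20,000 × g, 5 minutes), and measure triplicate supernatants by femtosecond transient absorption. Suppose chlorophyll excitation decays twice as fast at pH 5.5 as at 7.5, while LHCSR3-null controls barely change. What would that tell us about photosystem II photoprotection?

Sonication does more than open cells, and it could detach antennae from photosystem II. However, your three minutes of actual pulsing on ice should mainly produce small membrane fragments with their complexes still embedded, which the spin enriches. Detached antennae generally decay more slowly, and damage or acid aggregation would have to be both pH-dependent and LHCSR3-dependent to mimic your result. The nearly unchanged null argues strongly against that.

The buffer has side effects too. Low salt and only 1 mM magnesium loosen stacking and may allow spillover to photosystem I, but that applies to the null as well and should mainly affect absolute lifetimes. HEPES barely buffers at 5.5, so measure the final supernatant's pH, although upward drift would shrink your effect.

With matched, low pump intensities, I'd read this as evidence that acidification switches on LHCSR3-dependent quenching, adding a decay route about as fast as the existing ones combined. That supports a photoprotective role, because shorter-lived antenna excitation reduces the load on photosystem II. The twofold figure belongs to these fragments and needn't equal the protection in whole cells. Comparing 77 K emission before and after sonication would show how well native antenna coupling survived.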